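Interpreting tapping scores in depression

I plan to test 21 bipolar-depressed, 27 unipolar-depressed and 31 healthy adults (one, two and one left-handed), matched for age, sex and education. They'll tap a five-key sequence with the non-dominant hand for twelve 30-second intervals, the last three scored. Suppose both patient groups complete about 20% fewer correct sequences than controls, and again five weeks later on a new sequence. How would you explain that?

As a rough scale, a practised control might complete 20 sequences in 30 seconds, or one keypress every 300 ms. A 20% deficit means 16 sequences, or 375 ms per press at equal accuracy. Both are slower than the roughly 150 to 200 ms of simple tapping, so a mechanical ceiling is unlikely, and an extra 75 ms is plausible for psychomotor slowing.

Slower learning could also lower the score. However, gains are usually steepest in the first few intervals, and scoring begins after roughly 120 to 160 repetitions. Patients would have had about a fifth less practice, but on the flattening curve that probably costs under one sequence of the four. Fatigue works in the opposite direction to practice, but six minutes of light tapping with customary rests is unlikely to explain the rest.

Errors are another possibility. At unchanged speed, patients would need roughly four or five additional mistakes per hundred presses, a large increase for a short, rehearsed sequence and one readily visible in the keystrokes.

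Medication is harder to dismiss, since sedatives, antipsychotics and lithium can slow movement enough to contribute appreciably.

The likeliest explanation is psychomotor slowing shared by bipolar and unipolar depression, possibly with a treatment contribution. Its recurrence with a new sequence shows that it persists over five weeks and is not peculiar to one finger pattern, without establishing a permanent trait or a learning defect. A similar proportional gap in the earliest intervals, with preserved accuracy, would support this reading.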